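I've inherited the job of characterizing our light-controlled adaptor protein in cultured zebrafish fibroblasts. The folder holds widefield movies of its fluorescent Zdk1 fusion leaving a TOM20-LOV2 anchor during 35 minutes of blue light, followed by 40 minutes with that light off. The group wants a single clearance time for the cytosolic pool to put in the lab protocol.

Normally I would average the traces and fit a decay to baseline, but that assumes every cell gets there. This anchor tends to aggregate and can recapture poorly even though release works and LOV2 resets quickly. Forcing the baseline would turn stranded cargo into an apparently slow rate.

I'll work cell by cell, taking the bleach-corrected minimum intensity away from the nucleus and crowded mitochondria. The values before light, at full release and at the end give R = (F_lit − F_end)/(F_lit − F_base). I want R near 1 and cargo visibly back on mitochondria, and I'll watch for clumps. Each fit gets a free plateau and rate. The protocol should give the fraction that recover alongside their clearance time.

Our adaptor may be fine, since the evidence for trouble rests on one cargo in human cells. If these movies show poor return, I'll request an anchor with moxBFP between coiled-coil linkers separating TOM20 from LOV2. Even then I'd record at least double the cells, expecting roughly half to fail.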